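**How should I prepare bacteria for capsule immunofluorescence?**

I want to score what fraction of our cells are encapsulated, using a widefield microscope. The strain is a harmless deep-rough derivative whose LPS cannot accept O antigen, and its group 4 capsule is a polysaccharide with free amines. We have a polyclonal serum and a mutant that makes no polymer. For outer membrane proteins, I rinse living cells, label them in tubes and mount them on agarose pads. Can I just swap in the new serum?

Change the order of your protocol so that the cells meet dilute formalin before their first rinse. Labeling in tubes involves repeated spins and resuspensions, which probably strip this loosely held capsule. You could end up scoring producers as bare cells.

Aldehyde may seem a poor choice for an antigen with amines, but polyclonal recognition can survive it. Those amines are probably what lets formaldehyde tie the chains to one another and to surface proteins. Adding it only after labeling is too late.

1. Start a culture at OD600 0.05 and harvest at 0.5 with a single gentle spin.
2. Without rinsing, suspend at 2 × 10^7 cells/mL in PBS containing 0.5% formalin, or about 0.2% formaldehyde. Leave out BSA, glycine and Tris, which use up the fixative.
3. Rock overnight at room temperature.
4. Rinse away the formalin and add antiserum for an hour at 4°C. Try dilutions from 1:500 to 1:10,000 and pick the best contrast with your mutant.
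5. Rinse in PBS with 1% BSA and add fluorescent secondary for an hour on ice.
6. Rinse, post-fix for 20 minutes on ice in 4% formalin in PBS, and exchange into PBS for mounting.
7. Image at constant exposure and subtract the mean intensity of secondary-only cells. Use the mutant to set your threshold for a positive cell.

The support for this comes from cytometry of a single polymer, so confirm it on your microscope. Prepare several independent cultures both living and fixed, with the mutant and preimmune serum in each treatment. Adopt fixation if labeling is brighter and more reproducible and the controls remain dark. If labeling dims, shorten the fixation.

Finally, a fluorescent outline could also be periplasmic polymer. Before calling it capsule, confirm that an antibody to a periplasmic protein cannot enter the fixed cells.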